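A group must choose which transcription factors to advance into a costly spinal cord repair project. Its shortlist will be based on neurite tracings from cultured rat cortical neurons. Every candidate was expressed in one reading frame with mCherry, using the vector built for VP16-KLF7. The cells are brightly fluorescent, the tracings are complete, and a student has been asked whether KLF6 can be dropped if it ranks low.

**1. Would a low rank justify dropping KLF6?**

No. Expression as KLF6-2A-mCherry can erase most of its growth effect, even though VP16-KLF7 works that way.

**2. What should decide its place?**

Retest untagged KLF6, co-transfecting one part separate EGFP plasmid with four parts test plasmid. Rank it by the length of green neurons against a matched inert control.

**3. Could the original vector still go forward?**

Possibly, since evidence for the penalty is limited. Run both versions together, and keep it only if mean lengths give (linked − control)/(untagged − control) near one.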